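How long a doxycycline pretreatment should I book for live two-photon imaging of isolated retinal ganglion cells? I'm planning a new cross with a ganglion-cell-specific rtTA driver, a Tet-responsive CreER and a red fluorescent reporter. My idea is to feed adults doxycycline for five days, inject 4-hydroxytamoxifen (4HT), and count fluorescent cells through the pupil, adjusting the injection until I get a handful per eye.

Pretreating briefly and then raising 4HT is the usual approach, but it can leave every eye blank. With both rtTA and Tet-responsive CreER at Rosa26, starting doxycycline after about embryonic day 5 (E5) labels few or no ganglion cells, even with high-dose 4HT. Whether your driver shares that deadline is unknown.

Using plug dates, compare starts at conception, E2–E4 and after E5, holding doxycycline concentration and 4HT dose and day fixed. Include your adult schedule too, and doxycycline-only controls for every schedule. Book whichever gives usable labeling with no labeled control cells.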